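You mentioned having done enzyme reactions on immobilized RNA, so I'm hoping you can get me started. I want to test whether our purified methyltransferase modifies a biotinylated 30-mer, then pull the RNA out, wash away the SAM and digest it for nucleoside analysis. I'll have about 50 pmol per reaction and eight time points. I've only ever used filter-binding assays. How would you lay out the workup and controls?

I'd react in solution and capture afterwards, so beads can't distort the kinetics. Quench each 50 pmol sample in phenol/chloroform, then bind the aqueous phase to magnetic streptavidin beads in 1 M NaCl for 20 minutes. Start with about 25% spare oligo capacity (0.125 mg of beads rated at 500 pmol/mg), since surplus beads may cost you signal in a small digest, possibly by hindering the nuclease.

Wash three times with high salt and twice with ammonium acetate, changing tubes once. Digest on the beads with nuclease P1, then alkaline phosphatase, about two hours each at 37 °C. Add labelled standard, remove the beads and normalize the product to an unmodified nucleoside.

Include time zero, no enzyme, no SAM and no RNA controls, plus inactive enzyme if available. Signal without added SAM can reflect copurified cofactor. Test recovery first with a synthetic methylated oligo at half, once and twice that bead amount, then use the smallest giving near-maximal signal throughout. Avoid alkaline conditions if you expect m1A, which rearranges to m6A.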